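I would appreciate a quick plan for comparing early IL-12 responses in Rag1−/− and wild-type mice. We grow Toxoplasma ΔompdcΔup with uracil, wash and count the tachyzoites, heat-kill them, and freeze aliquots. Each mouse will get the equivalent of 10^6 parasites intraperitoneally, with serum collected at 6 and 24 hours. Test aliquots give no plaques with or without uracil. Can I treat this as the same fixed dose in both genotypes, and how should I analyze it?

Yes, you can treat the dose as fixed. The dose of an auxotroph becomes uncertain when live organisms can scavenge enough nutrient to divide in a host that controls them poorly. Your parasites are heat-killed, and they fail to grow even with uracil supplied, so their uracil requirement has no bearing on this experiment.

Use one batch throughout, and mix each thawed aliquot well before drawing it up. Match the genotypes for age and sex, then randomize mice within each genotype to parasites or vehicle, spreading treatments across cages. Set group sizes from your assay's variability and the smallest difference you care about.

Collect serum at your planned times and run coded samples in duplicate, balancing groups across plates. Decide beforehand whether you are measuring IL-12p40 or p70. Killed parasites may give a weak response, so check that values fall within the standard curve.

Analyze log concentrations with genotype, treatment and time as factors, adding a random effect for mouse if animals are bled twice. Report the genotype-by-treatment interaction with its confidence interval.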